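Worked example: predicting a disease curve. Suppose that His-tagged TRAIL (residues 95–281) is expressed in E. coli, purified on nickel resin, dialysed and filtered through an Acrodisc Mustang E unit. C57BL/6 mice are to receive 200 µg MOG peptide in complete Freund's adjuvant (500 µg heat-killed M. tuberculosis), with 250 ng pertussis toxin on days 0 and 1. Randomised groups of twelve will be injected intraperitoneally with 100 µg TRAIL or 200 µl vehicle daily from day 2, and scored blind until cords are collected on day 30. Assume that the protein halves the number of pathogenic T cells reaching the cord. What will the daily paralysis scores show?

Paralysis in this model follows the entry of MOG-reactive T cells into the cord, where they recruit the myeloid cells that do much of the damage. The adjuvant and pertussis regimen is conventional, and treatment from day 2 covers both T-cell expansion and entry. Halving the arriving cells should therefore lessen disease unless another part of the procedure overrides the effect.

The bacterial preparation could carry endotoxin, which the vehicle would lack and which can alter this disease when given repeatedly. However, the Mustang E membrane is specifically an endotoxin-removal step, so substantial carryover would require overloading or failure of the filter. Trace amounts are unlikely to rival the assumed effect, and a routine assay of the final batch would confirm that. Dialysis likewise removes imidazole and most free nickel. Loss of TRAIL's structural zinc or adsorption to the filter could reduce potency, but activity in the animals is already assumed.

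Daily restraint and intraperitoneal injection can delay or soften disease through stress. Both groups receive this handling, so it would erase the comparison only if controls barely became ill, which is unlikely with this induction. Conversely, the induction is not so extreme that half the infiltrate should still produce maximal paralysis.

The scores should show milder disease with TRAIL. As rough estimates on a five-point scale, both groups will remain at zero for the first nine days or so. Controls will develop tail weakness around days 10 to 14, peak near 3 around days 16 to 20, and retain a deficit through day 30. Treated mice should begin at the same time or a few days later, peak nearer 1.5 to 2, and remain below controls, giving a lower cumulative score. Most will still become ill, and because the scale is ordinal, half the T cells need not mean exactly half the score.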